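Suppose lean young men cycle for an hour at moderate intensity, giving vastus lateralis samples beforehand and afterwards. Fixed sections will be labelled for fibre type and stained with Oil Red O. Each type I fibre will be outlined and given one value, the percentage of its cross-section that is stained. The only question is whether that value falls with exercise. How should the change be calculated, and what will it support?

Think of a fibre of area A as containing stained area E near its membrane and C further in. Its measured content is L = 100 × (E + C) / A.

The dye matters when E is compared with C. Oil Red O gives a higher peripheral share, E / (E + C), than BODIPY 493/503, and may register only peripheral loss where BODIPY also registers central loss. A regional question therefore calls for BODIPY.

Here, however, each fibre contributes only the sum, and reallocating a given total between E and C leaves L unchanged. The algebra alone cannot guarantee that a stain will detect a fall in that total, but both dyes are known to detect whole-fibre depletion in type I fibres after this kind of exercise.

So mount each man's two samples together, apply uniform thresholds, and average L over the type I fibres of each biopsy. Calculate D = mean L before − mean L after, and test D against zero across men. Absolute values are specific to the dye, so use Oil Red O throughout, as planned.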